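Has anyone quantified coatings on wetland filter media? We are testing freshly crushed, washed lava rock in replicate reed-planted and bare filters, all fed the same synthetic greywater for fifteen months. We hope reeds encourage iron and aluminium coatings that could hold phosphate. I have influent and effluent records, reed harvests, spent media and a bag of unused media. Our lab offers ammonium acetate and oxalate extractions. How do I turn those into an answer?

Compare the planted media with media from the bare filters that ran for the same fifteen months. That choice of reference matters more than anything else here.

Your unused bag cannot serve as a fixed background. Newly crushed lava can give larger extracts than spent lava despite washing, probably because fine particles and damaged surfaces dissolve away in service. Spent minus unused therefore reflects coatings gained less original reactivity lost. It may fall below zero even if coatings grew. The crushing explanation has not been directly tested, and there is no standard factor to correct for it.

Start by putting all media through identical extractions, including reagent blanks. Calculate moles per filter as (extract molarity − blank molarity) × litres of extract × dry mass in the filter / dry mass extracted.

Next, take the planted mean minus the bare mean for each element and reagent, using variation among filters for the uncertainty. Call this the relative effect of reeds on the extractable pool. Show unused and spent values alongside it, describing their difference only as a net change in extractability.

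Then build a separate budget of effluent export minus influent input plus reed uptake. This is a lower limit on release from the rock. Folding in a negative extraction difference would erase real dissolution.

Check your earliest effluent records for a surge in conductivity or dissolved elements, which would fit the loss of very reactive material. Media sampled after such a surge might be a better starting reference next time, though that idea is unproven and would overlook the earliest coatings.

Finally, look for coatings by electron microscopy and compare extract element ratios with the lava's glass and minerals. A saturation calculation is insufficient. If independent support is lacking, say that coating formation is unresolved and that spent-media pools are ceilings on the secondary material these reagents dissolve.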